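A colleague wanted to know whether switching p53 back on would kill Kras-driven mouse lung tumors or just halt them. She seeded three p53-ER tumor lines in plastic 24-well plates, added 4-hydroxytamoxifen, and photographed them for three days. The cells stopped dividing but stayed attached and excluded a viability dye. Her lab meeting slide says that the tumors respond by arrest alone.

The slide claims too much. Such cells can merely arrest on plastic, yet both arrest and undergo apoptosis in 3D Matrigel, as tumors can in mice. She should embed the lines in Matrigel, let colonies form for 48 hours, and treat for 72, with monolayers alongside. She should then score dead cells in intact gels and stain parallel gels for cleaved caspase-3. If both rise over vehicle, she can report apoptosis. Results differ between labs, so this comparison is also her check on whether format matters for her lines.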